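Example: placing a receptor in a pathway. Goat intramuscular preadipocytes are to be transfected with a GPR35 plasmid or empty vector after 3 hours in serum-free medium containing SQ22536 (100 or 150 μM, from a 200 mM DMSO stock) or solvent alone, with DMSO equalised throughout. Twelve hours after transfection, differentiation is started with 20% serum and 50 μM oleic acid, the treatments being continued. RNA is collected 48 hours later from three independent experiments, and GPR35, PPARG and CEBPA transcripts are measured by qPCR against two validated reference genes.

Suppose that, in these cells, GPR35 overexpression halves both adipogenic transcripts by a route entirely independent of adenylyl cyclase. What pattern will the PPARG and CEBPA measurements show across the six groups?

The first thing I'd consider is how much these cells need cAMP to differentiate. The familiar logic comes from mouse 3T3-L1 cells induced with a cocktail containing IBMX, which deliberately raises cAMP, so inhibiting the cyclase there removes part of the stimulus. Your goat cells get serum and oleate, which supplies lipid and can support PPARγ activation without an imposed cAMP surge. SQ22536 may therefore do little by itself, although basal cAMP could contribute. It would obscure the comparison only if it drove both transcripts so low that a further halving was unmeasurable, which seems unlikely with this induction.

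The design also relies on similar receptor expression across doses. If your plasmid uses a CMV promoter, which responds to cAMP, the inhibitor could reduce expression and mimic a partial rescue. However, overexpression would probably have to fall severalfold to lose the effect, and lowering basal cAMP is unlikely to do that. Your GPR35 measurements will show it, provided plasmid DNA is removed from the RNA.

Toxicity is worth considering in freshly transfected primary cells, but these are fairly conventional SQ22536 concentrations, and DMSO is only 0.075% throughout. Modest cell loss is handled by the reference genes, and each dose has its own empty-vector control. To erase the difference, damage would have to shut down differentiation or selectively remove the overexpressing cells, and nothing here suggests either.

Expect three pairs with the same ratio: PPARG and CEBPA in GPR35 cells will be about half their matched empty-vector values in solvent, at 100 μM and at 150 μM. If the inhibitor leaves the baseline alone, all three vector groups will read about 1 and all three GPR35 groups about 0.5. If it shifts the baseline, both members of a pair will move together. There will be no rescue, just a gap of roughly one normalised qPCR cycle at every dose.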